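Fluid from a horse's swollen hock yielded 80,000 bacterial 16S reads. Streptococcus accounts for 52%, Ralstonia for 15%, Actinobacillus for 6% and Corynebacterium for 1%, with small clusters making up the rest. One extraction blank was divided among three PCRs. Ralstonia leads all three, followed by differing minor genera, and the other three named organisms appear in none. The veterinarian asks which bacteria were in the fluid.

The blank replicates agree on Ralstonia but disagree on their minor members, which is the signature of sampling very few molecules.

Pipetting delivers approximately Poisson counts. A contaminant averaging half a copy per reaction is missing with probability exp(−0.5), about 60%, and escapes three blanks over a fifth of the time. Being missing from them therefore clears nobody.

Ralstonia is plentiful enough to arrive every time. Within a tube, reads roughly follow starting copies, so its share marks a level that stray molecules rarely exceed.

Take the five leading contaminants from each blank and select whichever is highest in the fluid. That gives C = 15%. Stray taxa mostly fall below 0.2 × C, here 3%, although that factor is a rule of thumb to verify with a diluted mock community.

Streptococcus exceeds C and is reported. Actinobacillus lies between the thresholds and is absent from all blanks, so it is only likely. Corynebacterium is omitted, and genuine Ralstonia would be unrecognizable. Had the blanks shared no leader, a low-load fluid would need replicate PCRs, keeping reproducible taxa unexplained by controls.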